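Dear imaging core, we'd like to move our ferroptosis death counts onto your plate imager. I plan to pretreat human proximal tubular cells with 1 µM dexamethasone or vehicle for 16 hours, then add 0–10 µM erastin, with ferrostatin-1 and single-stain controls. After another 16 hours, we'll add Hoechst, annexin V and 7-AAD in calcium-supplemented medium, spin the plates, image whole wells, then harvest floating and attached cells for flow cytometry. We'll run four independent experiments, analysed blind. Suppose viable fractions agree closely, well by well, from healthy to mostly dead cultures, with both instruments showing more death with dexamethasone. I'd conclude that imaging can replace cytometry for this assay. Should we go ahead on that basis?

What I need to work out is whether these two instruments could agree while the imager was still unfit for the job. Ferroptotic tubular cells round up, rupture and detach, so imaging could miss dead cells floating above the focal plane. Here, though, the stains are added without a wash, the plates are spun and whole wells are imaged, while cytometry includes both floating and attached cells. Completely disintegrated cells could escape both counts, but that limitation already applies to cytometry, so switching would not introduce it.

Harvesting could injure fragile cells or strip off annexin V, whose binding needs calcium. However, imaging comes first, so those artefacts would affect only cytometry and pull the results apart. Similarly, poor segmentation of clumped or shrunken nuclei would affect only imaging. It seems unlikely that such different errors would match, well by well, from healthy to mostly dead cultures in four experiments.

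I also wonder whether dexamethasone could change cell shape or adhesion enough to mimic extra death in the images. The comparison includes both pretreatments, and the increase also appears in suspended cells, which argues against that. Spectral spillover is covered by the single-stain controls.

Annexin V and 7-AAD cannot identify ferroptosis by themselves, since annexin also enters ruptured cells and labels their membranes from inside. But the quantity being compared is the viable fraction, for which cells negative for both stains are a sensible definition, and ferrostatin-1 rescue tests the mechanism separately. The conclusion is also confined to this assay, with the same cells, stains, inducer and time point used in the comparison.

None of these concerns survives the design and the supposed agreement. I am fairly confident that the risk of being misled by the switch is low, so I would go ahead as planned and, given that result, replace cytometry with imaging for this assay.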